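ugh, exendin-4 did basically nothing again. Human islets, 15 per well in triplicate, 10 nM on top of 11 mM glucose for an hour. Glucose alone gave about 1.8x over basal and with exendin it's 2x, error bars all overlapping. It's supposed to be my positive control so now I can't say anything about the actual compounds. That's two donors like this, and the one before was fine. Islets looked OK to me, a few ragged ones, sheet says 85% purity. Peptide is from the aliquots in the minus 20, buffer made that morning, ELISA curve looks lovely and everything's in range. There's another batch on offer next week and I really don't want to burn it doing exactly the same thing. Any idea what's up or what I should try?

My best bet is tired islets, since 1.8x is weak and exendin amplifies the glucose response. Dead peptide comes next, especially if it's stored dilute or refrozen.

For next week:
- Rest the islets overnight, handpick intact ones and preincubate for an hour in 2.8 mM glucose, since leaky islets inflate basal.
- Compare fresh exendin with the old, both in 0.1% BSA to limit sticking.
- Use five wells per condition, measuring basal then stimulated in each, since noisy triplicates can hide an effect.
- Include 16.7 mM glucose with and without 10 µM forskolin.

If only fresh exendin works, bin the aliquots. If only forskolin works, suspect poor GLP-1 responsiveness and use it as your control. If everything's flat, blame the islets. Run this small pilot first, then the compounds next day if it passes.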